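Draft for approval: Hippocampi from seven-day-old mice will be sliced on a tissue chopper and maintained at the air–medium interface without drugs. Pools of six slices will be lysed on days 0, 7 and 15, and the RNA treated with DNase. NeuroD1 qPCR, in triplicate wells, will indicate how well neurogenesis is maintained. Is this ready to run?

Comments: The draft carries a marker from the animal into culture with nothing independent to check it against. Expression can part company with cell behaviour when the environment changes, and a steady reading then passes for a steady process.

Here the draft could certify failing cultures as neurogenic. Whole-slice NeuroD1 can hold its initial level for two weeks despite a roughly 90% fall in granule cell production. It may stay on as cells mature, though this is unproven. Revise as follows.

1. Replace NeuroD1 with DCX, adding Hes5 if RNA allows.
2. Add harvests on days 1 and 3. Expect both transcripts to be roughly halved by day 3, and at 20–30% later.
3. Label sister slices with BrdU for 48 hours from day 0 or 7, and count BrdU/Prox1 cells 14 days afterwards.
4. Reject any transcript that stays flat as the counts drop.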